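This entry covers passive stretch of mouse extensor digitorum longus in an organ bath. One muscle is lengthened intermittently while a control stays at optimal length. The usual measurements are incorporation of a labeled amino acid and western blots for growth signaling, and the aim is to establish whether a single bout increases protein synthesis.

1. Use high-glucose DMEM (25 mM glucose) throughout. Krebs-Henseleit buffer can mask the synthesis increase, even when glucose and 1× MEM amino acids are included.
2. Demonstrate increased label incorporation before scaling up. The medium recommendation has a narrow evidence base and needs local confirmation.
3. Never approve a bath on phosphorylation alone, because mTOR signaling can rise without a detectable change in translation.
4. Keep one medium for both assays, so that their results are comparable.
5. If only the blots respond, review the medium first, since additional mice may be wasted.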